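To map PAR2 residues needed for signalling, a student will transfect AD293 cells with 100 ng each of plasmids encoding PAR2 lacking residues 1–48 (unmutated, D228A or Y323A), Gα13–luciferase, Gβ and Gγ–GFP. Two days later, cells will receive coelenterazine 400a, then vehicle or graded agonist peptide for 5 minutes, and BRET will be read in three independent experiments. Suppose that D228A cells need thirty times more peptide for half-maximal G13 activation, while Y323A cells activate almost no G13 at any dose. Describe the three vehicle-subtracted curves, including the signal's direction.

I start with the sensor. Luciferase on Gα13 transfers energy to GFP on Gγ while the heterotrimer is assembled. Activation separates or rearranges them, so the GFP-to-luciferase ratio falls. Deleting residues 1–48 removes the protease site and tethered ligand, but leaves the pocket that a free agonist peptide uses, so I expect the truncated receptor to respond.

Could the mutants simply fold poorly or fail to reach the surface? A severe loss could flatten Y323A, while a thirtyfold D228A shift with a preserved plateau would need substantial receptor reserve, which is less likely with this direct sensor. Surface expression is worth measuring before assigning either residue a role in ligand recognition, but it would change the explanation without changing these curves.

Against log peptide concentration, I therefore expect the unmutated receptor to start at zero and fall sigmoidally to a negative plateau. D228A should also fall, with its midpoint shifted about 1.5 log units to the right. Its maximum is not fixed by that shift, and it may not plateau within the tested doses. Y323A should stay almost flat near zero. The curves would rise only if the student inverted the sign for plotting.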